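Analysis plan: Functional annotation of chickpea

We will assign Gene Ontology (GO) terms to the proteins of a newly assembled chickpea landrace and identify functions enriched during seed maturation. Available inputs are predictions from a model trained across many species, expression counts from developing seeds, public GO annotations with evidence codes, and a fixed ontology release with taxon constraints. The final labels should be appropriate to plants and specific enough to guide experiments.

A quickly filtered table would omit real plant functions. Some curated plant terms descend from, or regulate, terms marked as non-plant, so removing those branches takes valid biology with them. We will construct the allowed vocabulary upward.

1. We will reserve experimental annotations for evaluation, then gather experimentally supported terms from the remaining records for all green plants. Expect roughly a quarter of GO. A single crop would supply far fewer and miss common functions.
2. We will add terms constrained to occur only in green plants, including unannotated ones.
3. We will add every ancestor and log which terms introduced it.
4. We will count constraint conflicts and read the annotations behind each. This step gets the most review time. Real plant processes will stay even beneath forbidden ancestors, as will effects on other organisms relevant to seed defence. Apparent computational predictions bearing manual evidence codes will be rejected, and ancestors recomputed.
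5. Valid terms may bring in animal ancestors such as circulatory system development. We will follow only "is a" and "part of" links and hide remaining animal ancestors from reports while retaining them in the graph. Both remedies are untested, so we will inspect what they change.
6. Each prediction outside the vocabulary will be replaced by the most specific allowed ancestor on every upward path. Originals will be archived, and replacements treated as hypotheses.
7. We will justify every lost experimental annotation and trace surviving animal terms to their sources. We will also search the exclusions for valid unannotated functions, checking seed dehydration in particular, and add them manually. A supervised model will still need training examples to predict them.

Worked plant examples support this approach, but improved accuracy has not been demonstrated. Before running enrichment, we will therefore score the original and remapped predictions against the reserved annotations.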